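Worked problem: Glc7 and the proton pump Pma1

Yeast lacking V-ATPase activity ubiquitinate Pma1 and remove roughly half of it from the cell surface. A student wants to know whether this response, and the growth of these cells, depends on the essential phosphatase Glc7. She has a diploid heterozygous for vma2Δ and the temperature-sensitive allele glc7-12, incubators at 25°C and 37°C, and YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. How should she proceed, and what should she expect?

The key prediction is that glc7-12 alone will grow at 37°C on her plates. Its description suggests otherwise, but pH 5 YEPD suppresses this allele, as it does rsp5-1. Very poor growth is expected in the double mutant.

1. Establish the restrictive condition. Dissect tetrads at 25°C, then spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C only on buffered plates indicates suppression. Growth on both media calls for a check of the strain and incubator.

2. Compare the four genotypes. Spot independent spores of wild type, each single mutant and the double mutant together on pH 5 plates. The double mutant should resemble vma2Δ at 25°C and barely grow at 37°C. Verify the vma phenotype by poor growth at pH 7.5.

3. Assess the interaction within each plate. With wild-type fitness set to 1, the expectation without an interaction is W(double) ≈ W(glc7-12) × W(vma2Δ). Growth well below this indicates a negative interaction. If glc7-12 did not grow, the product would be zero and no additional defect could be seen.

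4. Examine Pma1 directly, because growth does not show that every Glc7 function is restored. Shift the double mutant and vma2Δ in parallel to 37°C for two hours in pH 5 medium, then measure Pma1 ubiquitination and surface abundance. Expect the double mutant to lose the ubiquitination and regain roughly wild-type surface levels. Check FM 4-64 uptake to exclude a general block in endocytosis.

Evidence for suppression is qualitative and comes from one laboratory, so she should predict clear growth without assuming full-sized colonies, and trust step 1 for her own background. The mechanism is unknown, and potassium or osmotic effects of the buffer may contribute. If the cause matters, she should vary pH while holding salt concentration constant.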